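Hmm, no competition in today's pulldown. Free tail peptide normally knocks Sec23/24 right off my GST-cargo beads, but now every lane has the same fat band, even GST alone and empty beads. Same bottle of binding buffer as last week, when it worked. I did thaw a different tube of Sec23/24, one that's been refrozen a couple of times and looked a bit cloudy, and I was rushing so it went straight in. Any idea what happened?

It's almost certainly that tube of Sec23/24. Repeated freezing and thawing aggregates the complex, and the cloudiness suggests that had already happened. Aggregates stick to beads or simply pellet with them, so you get the same band whatever the bait, and the peptide has nothing specific to compete with. The empty-bead lane is the giveaway. Today's result says nothing against your peptide or cargo beads.

Repeat with an aliquot that hasn't been refrozen, ideally from last week's batch. Thaw it quickly, put it on ice, and spin it cold for 10 to 20 minutes at about 100,000 g, or 15 minutes at top speed in a microfuge. Take the supernatant without touching the bottom and recheck the concentration so that you add the same amount as last week. Keep the buffer the same, and run empty beads, GST alone, and GST-cargo with and without peptide. Moving the beads to a clean tube at the last wash leaves behind anything stuck to the plastic.

If you want confirmation, spin a little of the cloudy stock and run equal fractions of supernatant and pellet on a gel. Plenty of Sec23/24 in the pellet would settle it. I'd bin that tube unless it's your last, in which case the cleared supernatant may do for a trial, provided the controls come out clean and competition returns.

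Should a fresh, spun aliquot still give background, run a tube with no beads. A band there means the protein is precipitating during the incubation, so make fresh buffer and check its pH and salt. If the band needs beads, block them with 1 mg/mL BSA and include about 0.1% Triton X-100 in the binding and washes. Next prep, snap-freeze single-use aliquots in 10% glycerol so nothing needs refreezing.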